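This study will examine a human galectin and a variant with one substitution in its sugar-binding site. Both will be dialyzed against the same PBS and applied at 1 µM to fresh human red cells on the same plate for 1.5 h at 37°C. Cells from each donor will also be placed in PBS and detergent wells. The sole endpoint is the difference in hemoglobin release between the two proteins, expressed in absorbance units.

The analysis will use ordinary PBS subtraction. The choice of baseline matters when a protein is to be declared inactive or assigned an absolute amount of lysis. Human red cells can reportedly lyse in PBS alone, apparently less so with albumin, and a protein that lowers that background could conceal its own activity.

Our endpoint is a difference between two proteins sharing a concentration, buffer, plate and cell preparation. With W as the wild-type absorbance, M as the variant absorbance and B as the baseline, it is (W − B) − (M − B) = W − M. Any choice of B gives the same answer, so an albumin baseline would not change the estimate.

Replicate wells will be averaged within each donor, and one difference will be calculated per donor. Detergent wells will confirm that released hemoglobin is detectable, and readings will be kept within the reader's linear range. We will report the mean paired difference with its 95% confidence interval, and conclude that the wild type releases more hemoglobin if that interval lies above zero.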